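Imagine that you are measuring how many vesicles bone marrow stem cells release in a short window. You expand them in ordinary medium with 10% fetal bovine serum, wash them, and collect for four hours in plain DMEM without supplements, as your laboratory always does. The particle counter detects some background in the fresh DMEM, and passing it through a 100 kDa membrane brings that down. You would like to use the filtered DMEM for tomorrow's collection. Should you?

The liquid going through this membrane contains no protein. Plain DMEM consists of salts, glucose, amino acids, vitamins and other small molecules, all far below the cutoff. They pass through, and the stray particles stay behind.

Why do we check that? When people put serum through a 100 kDa membrane, they lose most of its protein and a large share of its growth factor activity. Stem cells kept in that material for days can divide more slowly even though they remain alive. Here, the serum used for expansion never meets the filter, and the collection medium has no growth factors to lose. So use the filter as planned.

First, rinse the device with sterile buffer to remove preservative and loose particles. Pass the DMEM through, keep the filtrate, and sterilize it through a rinsed 0.22 micrometer filter. Count a sample now, since handling can put particles back. Let the medium equilibrate in the incubator so that its temperature and pH are right.

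Second, wash the cells gently three times to remove the growth medium, and add a measured volume of your filtered DMEM. Set up a flask without cells that receives the same growth medium, washes and DMEM. Incubate both for four hours.

Third, collect the liquid, count the cells and check their viability. Clear both samples at 300 × g for ten minutes and then at 2,000 × g for twenty. If you need to concentrate them, treat them alike.

Finally, measure particles using fixed instrument settings. The ratio of sample to blank tells you how far you stand above background. The difference in concentration, multiplied by the final volume and divided by cell number, estimates release per cell. Describe it as four-hour release under serum-free conditions, because that is what you measured.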